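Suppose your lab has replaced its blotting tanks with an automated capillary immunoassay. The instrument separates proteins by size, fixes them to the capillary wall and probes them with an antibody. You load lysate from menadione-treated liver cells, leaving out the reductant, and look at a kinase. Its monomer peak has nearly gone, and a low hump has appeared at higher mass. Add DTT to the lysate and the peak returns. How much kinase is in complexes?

You want to say nearly all of it. But that little hump gained far less than the peak lost. The instrument counts bound antibody, and oxidation may hide an epitope. Most of your kinase could still be at monomer size, unseen. Adding DTT beforehand both uncovers monomer and dismantles complexes, so it cannot tell you which happened.

You must separate first and reduce afterwards, so get the tanks out for a diagonal gel. Block thiols with N-ethylmaleimide before lysis. Run treated and control samples without reductant, cut out the lanes, and soak them in 500 mM DTT at 65 °C for 15 minutes, titrating until recovery levels off. Run each strip into a second gel under reducing buffer, and blot.

Call the monomer spot on the diagonal D, and sum the spots level with it that came from larger species as C. With unsaturated signals, your answer is roughly C/(C + D), although very large complexes may be missed. Masking is inferred from just one protein, so let this gel decide for yours.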